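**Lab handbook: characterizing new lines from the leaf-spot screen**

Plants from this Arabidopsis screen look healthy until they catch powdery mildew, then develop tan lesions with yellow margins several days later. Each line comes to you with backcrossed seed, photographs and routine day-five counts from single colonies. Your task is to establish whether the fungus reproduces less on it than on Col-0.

1. Inoculate both genotypes at about 100 conidia/mm², because sparse inoculation can delay lesions and make resistant lines look susceptible.
2. Harvest on day seven, since earlier counts may precede resistance. Lines vary, so confirm that this falls about three days after lesions emerge.
3. Stain and count conidiophores in random fields. Include necrotic and empty fields, because omitting them hides resistance.
4. Divide by the total mm² examined, because merged colonies cannot be scored individually.
5. Also score day-five colonies at 1 conidium/mm², which reveals any earlier resistance.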